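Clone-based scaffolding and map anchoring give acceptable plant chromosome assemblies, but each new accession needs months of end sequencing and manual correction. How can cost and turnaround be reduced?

Replace clone end sequencing with long-read assembly, adding Hi-C where chromosome order must be established independently. Long reads span most of the repeats that fragment short-read drafts, often giving contigs as long as chromosome arms. For a moderate-sized diploid, turnaround typically falls to weeks, with a few days of curation.

A good default is 30 to 40× PacBio HiFi for an inbred line, or about 20× per haplotype for heterozygous or polyploid material, assembled with hifiasm. Barcode small genomes to share runs. Current nanopore reads at 40 to 60× are a good alternative when in-house sequencing or very long repeats matter, although homopolymers need more checking.

The next saving comes from treating accessions differently. Build one or a few diverse references with 30 to 50× Hi-C, scaffold with YaHS and review the contact maps. Order the remaining accessions against the closest reference with RagTag. This preserves variants within contigs but borrows the order between them, so add Hi-C for wild relatives, polyploids and suspected rearrangements that break at contig ends. Leave reference-based contig correction off unless reads support the breaks, as it can erase real differences. Existing maps and clone ends remain useful as free checks.

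Run everything through one scripted pipeline with fixed acceptance criteria, such as BUSCO completeness above 95%, Merqury QV above 40, length consistent with the expected genome size and agreement with marker order. Manual work can then be confined to flagged joins.

Some accessions need no assembly at all. Short reads at 10 to 20× are enough for SNPs and small indels, and can genotype many known structural variants against a pangenome graph.

DNA quality is likely to become the bottleneck. Use young leaves kept dark for a day or two, isolate nuclei if polysaccharides or phenolics are troublesome, and aim for fragments above 40 kb. Pilot the process on an accession you have already finished to compare cost and accuracy directly.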